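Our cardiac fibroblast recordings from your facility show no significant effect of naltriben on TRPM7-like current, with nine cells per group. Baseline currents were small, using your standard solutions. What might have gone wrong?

My first suspicion is that there was too little TRPM7 current to resolve a change above leak. Check the actual solution recipes and individual traces, since naltriben should still activate channels that are moderately suppressed by internal magnesium.

1. The current may have been strongly suppressed. Several millimolar internal magnesium or MgATP, plus external divalents, can leave very little. Try about 0.5 mM free internal magnesium, allowing five minutes for dialysis. Start with no more than 1 mM MgATP, since it inhibits separately from free magnesium, probably more strongly if your cells have little TRPM6.
2. Too little drug may have reached the cells. The EC50 is around 20 µM, so apply 50 µM from fresh stock, with matched DMSO.
3. Variability may have hidden the effect. Nine cells per group will only reliably reveal a large difference, so compare before, during and after application in each cell at +80 mV, and inspect the confidence interval.
4. These cells may express little TRPM7. Levels vary with culture conditions, so match passage and time since plating.

The quickest check is to dialyse a few cells with magnesium-free internal containing EDTA. A large, outwardly rectifying current blocked by 10 to 30 µM NS8593 shows that the channels are there. Avoid that internal for testing naltriben, because fully activated channels leave little room for potentiation.

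If the channels are present but naltriben still fails, test the same stock on TRPM7-expressing HEK293 cells before concluding that your fibroblasts are insensitive.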